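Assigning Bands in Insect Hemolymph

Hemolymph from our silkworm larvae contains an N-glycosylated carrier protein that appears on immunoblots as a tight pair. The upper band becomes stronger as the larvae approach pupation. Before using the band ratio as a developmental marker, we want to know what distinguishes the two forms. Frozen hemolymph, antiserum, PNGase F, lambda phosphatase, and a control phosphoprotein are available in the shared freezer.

1. Denature one sample with protease inhibitors present, then add nonionic detergent to protect the enzymes from SDS. Omit phosphatase inhibitors, which would block the test.
2. Prepare mock, phosphatase, PNGase F, and combined reactions under identical conditions. The fourth is essential, because a pair can resist each enzyme yet merge with both.
3. Remove the glycans before adding phosphatase and manganese. Otherwise, glycans or folding may hide the response, even when the control phosphoprotein shifts.
4. Resolve all four on one gel and judge the combined reaction against PNGase F alone, since they differ only in phosphatase.
5. Attribute merging by PNGase F alone to N-glycans, and merging that needs phosphatase to probable phosphorylation. If complete digestion leaves two bands, consider cleavage, O-glycans, alternative initiation, or resistant phosphate.
6. Verify that a merged band keeps roughly all the signal, because degradation can imitate merging.
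7. Confirm with inhibited phosphatase and mass spectrometry, because support for this approach is limited and may not extend to native insect proteins.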